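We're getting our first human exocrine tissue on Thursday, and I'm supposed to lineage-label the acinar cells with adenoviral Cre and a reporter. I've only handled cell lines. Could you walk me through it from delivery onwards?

Plan to infect on Thursday itself, overnight in the cold, because acinar promoters fade quickly at 37°C. Keep the cells as clusters, and don't trypsinise them or expect them to expand.

Beforehand, confirm BSL-2 approval covering human tissue and adenovirus, your infectious titres, and that Cre has an acinar promoter. Prepare Advanced RPMI with glutamine, antibiotics and 0.1 mg/mL soybean trypsin inhibitor, both serum-free and complete with 5% FBS. These are reasonable starting conditions:

1. On delivery, record the isolation time and purity, keep the tissue cool and start promptly.
2. Wash two or three times, spinning at about 100 g for two minutes. Use wide-bore tips, and add DNase I if the suspension is stringy.
3. Check viability with a live/dead stain. Dissociate one aliquot solely for counting, and fix another as your baseline.
4. Distribute about 500,000 cells per well in 0.5 mL of cold serum-free medium in ultra-low-attachment 24-well plates. Mix between wells, as clusters settle in seconds.
5. Thaw the viruses on ice and try MOIs of 50, 100 and 200 each. At 10^10 infectious units/mL, MOI 100 is 5 µL per well. Include no virus for autofluorescence, reporter alone for leakiness and, if available, CMV-Cre plus reporter for delivery.
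6. Leave overnight at 4°C in a sealed secondary container. Cold preserves the acinar state while allowing transduction, but a few hours may not be enough. Keep a comparison plate overnight at 37°C, since the gain is uncertain in suspension or with promoters other than amylase.
7. On Friday, wash, treating the waste with bleach, and move to 37°C in low-attachment six-well plates with 2 mL of complete medium. Continue in suspension, or plate on collagen for a monolayer, feeding every two days.
8. At 48 to 72 hours after warming, fix a sample in 4% paraformaldehyde for 30 minutes and stain for amylase and CK19. Labelled cells should be acinar, though they progressively lose amylase and gain CK19 once warm. Your later conclusions rest on this check, so book the weekend time.
9. Score efficiency after about five warm days. Cells straight from the fridge will look negative even when transduced.

Expect some early death and a minority of cells labelled, mostly on cluster surfaces. If only CMV-Cre works, suspect the acinar promoter or that virus stock. If both fail, check the reporter and cluster size. Labelling spare tissue with fluorescent UEA-1 lectin on Thursday gives you a cheap backup.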